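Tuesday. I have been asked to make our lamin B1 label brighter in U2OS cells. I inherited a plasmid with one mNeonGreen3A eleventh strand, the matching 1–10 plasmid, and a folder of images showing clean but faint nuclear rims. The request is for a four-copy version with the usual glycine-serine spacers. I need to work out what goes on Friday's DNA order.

My instinct is to copy what already works, but those rims only show that the strand works alone. Four native copies would buy me roughly 30% more light. The suspected reason, still unproven, is that neighboring strands clump, partly through their methionines.

So I will cut the dispensable aspartate and both methionines off every repeat. I need four candidates from that core: one or two terminal aspartates for repulsion, crossed with phenylalanine or tyrosine at position 12. Ordering singles would be cheaper but could hide the defect. I will order all four as spaced arrays, plus the native array, and let reference-normalized brightness decide.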